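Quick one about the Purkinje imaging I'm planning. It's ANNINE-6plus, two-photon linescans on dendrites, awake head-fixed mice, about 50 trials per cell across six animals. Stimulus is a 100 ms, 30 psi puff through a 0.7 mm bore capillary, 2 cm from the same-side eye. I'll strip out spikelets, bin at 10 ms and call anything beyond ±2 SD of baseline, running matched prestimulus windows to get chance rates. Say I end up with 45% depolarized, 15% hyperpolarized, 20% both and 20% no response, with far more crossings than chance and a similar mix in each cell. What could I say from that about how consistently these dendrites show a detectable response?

A ±2 SD threshold comes from signals with stable, roughly Gaussian noise, tested once. Purkinje dendrites have spontaneous spikes and synaptic fluctuations, and each trial offers many bins. Ten independent bins would give at least one chance crossing in roughly 37% of trials. However, removing spikelets reduces the skew, and matched prestimulus windows measure the actual chance rate, which the responses far exceed.

Could the silent 20% be failed puffs? That would require about ten failures per cell. A 30 psi puff from 2 cm is a strong stimulus, head fixation preserves its aim, and even a closed eyelid leaves sensitive skin exposed. Poor alignment would also tend to affect particular sessions, rather than give a similar mix in every cell. Delivery failure is therefore unlikely to matter much.

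The result would support responses that are consistent across the sampled cells but variable between trials. About 80% of trials show a detectable deflection, with depolarization in 65% and hyperpolarization in 35%, counting mixed trials in both. Each figure should appear beside its chance rate, since some crossings are spontaneous. The remaining 20% have no detectable response by this criterion, although they may contain smaller signals or the removed spikelets.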